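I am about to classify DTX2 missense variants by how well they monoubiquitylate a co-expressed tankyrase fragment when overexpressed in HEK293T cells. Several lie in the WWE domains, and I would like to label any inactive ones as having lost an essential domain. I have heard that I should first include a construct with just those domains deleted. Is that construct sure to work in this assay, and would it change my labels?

Yes, overexpressed DTX2 176-622 binds and monoubiquitylates the fragment in these cells, although W24A/W114A fails to induce the modification and the bare core does not bind. An inactive variant therefore cannot establish that the WWE domains are essential.

Run the deletion beside your variants, wild type and empty vector at two or three doses, comparing matched soluble levels. Its activity shows that the remainder suffices here, though intact DTX2 may still use the domains. Label inactive variants "defective for tankyrase modification in this assay" and drop the words "essential domain".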